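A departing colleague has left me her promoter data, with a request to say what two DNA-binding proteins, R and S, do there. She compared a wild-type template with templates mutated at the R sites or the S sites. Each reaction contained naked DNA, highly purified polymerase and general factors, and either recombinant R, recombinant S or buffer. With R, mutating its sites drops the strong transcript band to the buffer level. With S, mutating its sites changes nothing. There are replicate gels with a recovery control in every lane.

One set of sites matters greatly and the other seems idle. In cells containing both proteins, I would hold off on naming roles, because R might merely stop S from repressing, and I would need to see whether a doubly mutated template regained activity. That explanation requires the repressor to be present alongside R. These reactions were assembled from purified parts, and the R tubes contained no S. The lost signal therefore cannot reflect S being freed to repress, and I have no reason to order another template.

I will do the ordinary analysis. For each lane, I will subtract background and divide the transcript band by the recovery control. Then I will calculate fold activation as the value with protein divided by the value with buffer, using the same template and gel, and summarize the spread across replicates.

Provided the replicates agree, I will report that R activates transcription through its sites in this system and that S's sites have no detectable effect with S alone. I will keep that conclusion to the defined reactions she ran.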